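Read hastily, the failure of Rev's L95D mutant says that this viral protein must bind to itself to carry any RNA out of the nucleus. But the mutant also localises poorly to the nucleus. Given a localisation tag, it recovers activity on short RNAs while still self-associating badly.

My note from this reading is that functions built into the same structure can fall together, so I need to measure whichever one I'm counting on keeping. Now for the job in hand.

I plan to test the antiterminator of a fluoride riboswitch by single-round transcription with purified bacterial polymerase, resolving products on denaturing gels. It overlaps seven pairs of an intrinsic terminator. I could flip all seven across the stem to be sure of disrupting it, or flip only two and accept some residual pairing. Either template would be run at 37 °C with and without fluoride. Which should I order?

These seven positions contribute to both folds. Breaking the antiterminator is my version of blocking self-association, and termination is my version of reaching the nucleus. But where Rev's second defect exaggerates the expected result, mine would conceal it. I'd see full-length RNA and doubt a model that might be right. I also have no tag to repair the damage, so I must avoid it.

In a purine switch in cells, four loop-end flips can impair termination with pairing, GC content and U-tract all preserved. With no known mechanism, I can only suspect the same here. I'll favour two flips, and order a series around it, advancing pair by pair from either end. Each hairpin will also be transcribed without the aptamer and upstream antiterminator strand. I'll use the smallest mutant that terminates like wild type in that test and keeps the full switch terminating even with fluoride.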